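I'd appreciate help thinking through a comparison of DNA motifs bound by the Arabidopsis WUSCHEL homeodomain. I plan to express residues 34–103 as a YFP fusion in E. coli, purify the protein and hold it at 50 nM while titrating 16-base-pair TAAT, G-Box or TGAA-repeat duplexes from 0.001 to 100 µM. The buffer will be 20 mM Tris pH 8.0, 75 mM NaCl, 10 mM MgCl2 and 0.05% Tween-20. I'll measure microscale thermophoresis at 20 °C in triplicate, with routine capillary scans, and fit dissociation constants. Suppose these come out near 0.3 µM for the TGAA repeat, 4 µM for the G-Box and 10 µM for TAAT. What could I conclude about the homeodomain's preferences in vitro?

Your signal is the change in YFP fluorescence as a small spot is warmed, reflecting both movement of the fusion and the fluorophore's temperature response. Could DNA change that without binding the homeodomain? At 100 µM, the duplex is roughly 1 mg/mL, so small effects from viscosity or carried-over salt are possible at the top of the titration. However, without binding you would expect flat traces or a similar late drift for all three equally long duplexes. That would hardly produce midpoints spread over thirtyfold, and your capillary scans should reveal adsorption or fluorescence changes.

The readout also responds to binding anywhere on the duplex, including the backbone. Your salt and magnesium will weaken that contribution, and it should be similar across the three sequences, so it cannot readily explain the ranking. It does limit what you can say about TAAT, since 10 µM might be close to nonspecific affinity. You would need a scrambled duplex to claim specific recognition of that weakest sequence.

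Finally, a TGAA repeat may accommodate two homeodomains, making its fitted constant an apparent affinity for the whole duplex. Simply doubling the sites would give roughly a twofold advantage, well short of what you see. Cooperative binding could contribute more, but that would be a real reason for preferring the repeat. Protein depletion is minor because 50 nM is well below the tightest constant, and even TAAT reaches about 90% saturation.

You could conclude that, in this buffer, the homeodomain prefers the TGAA-repeat duplex by about 13-fold over the G-Box and 33-fold over TAAT. The G-Box advantage over TAAT is a modest 2.5-fold. Report these as apparent dissociation constants for the tested duplexes, leaving stoichiometry and cooperativity open.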